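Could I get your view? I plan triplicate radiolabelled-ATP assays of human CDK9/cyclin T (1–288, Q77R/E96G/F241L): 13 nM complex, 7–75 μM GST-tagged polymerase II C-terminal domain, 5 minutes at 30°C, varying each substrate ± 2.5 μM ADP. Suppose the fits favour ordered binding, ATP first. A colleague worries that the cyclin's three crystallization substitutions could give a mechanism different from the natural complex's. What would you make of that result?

Let's draw where binding order gets decided. ATP and the polymerase substrate meet on CDK9, while the cyclin mainly holds the kinase in its active shape. Our three substitutions are all on the cyclin. They could loosen the interface or shift turnover, and at 13 nM some dissociation is conceivable. But free CDK9 is nearly inactive, so that would chiefly lower Vmax. To change the order, they would have to open a productive route in which the protein binds before ATP. With an active complex and an unaltered catalytic cleft, that seems unlikely.

Next we ask whether 2.5 μM ADP tells us enough. It needs to inhibit measurably, and we expect competition against ATP and mixed inhibition against the protein. Some random schemes with dead-end complexes share that pattern, so we should say which models we compared. That limits how firmly we word the result without giving us a reason to reverse it.

So we would take the fits as support for ordered binding with ATP first, and as the likeliest mechanism for the natural complex too. We should name the construct and treat the numerical constants as specific to it. A wild-type comparison would answer your colleague directly, but the conclusion needn't wait for one.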